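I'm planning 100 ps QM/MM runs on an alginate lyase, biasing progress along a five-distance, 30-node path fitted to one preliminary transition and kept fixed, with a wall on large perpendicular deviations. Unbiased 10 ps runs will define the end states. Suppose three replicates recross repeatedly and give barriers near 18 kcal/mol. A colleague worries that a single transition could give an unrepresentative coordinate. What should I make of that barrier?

I first ask what that preliminary transition actually fixes. It defines how progress is measured, but the simulations can still relax sideways, because the wall acts only on large deviations. The path can therefore be imperfect and still give a good barrier, provided the real reaction valley lies inside the permitted region and progress separates the end states.

For my colleague's worry to matter, the path would have to exclude a lower saddle or blur distinct states enough to shift the barrier by several kcal/mol. I would then expect trajectories pressed against the wall, stalled returns or different forward and reverse routes. Repeated recrossing between independently defined end states, with similar barriers, makes that unlikely. The replicates do share one path, so they cannot exclude an entirely different mechanism, but nothing here suggests one. The existing trajectories will show whether the wall is engaged near the barrier.

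I would accept about 18 kcal/mol as the free energy barrier for this mechanism at this level of theory, and report it with the replicate spread. I see no need to refit the path unless the crossings hug the wall.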